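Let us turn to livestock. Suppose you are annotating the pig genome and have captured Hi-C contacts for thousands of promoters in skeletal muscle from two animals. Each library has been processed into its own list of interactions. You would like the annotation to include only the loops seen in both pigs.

Intersect those lists exactly and you will lose real loops, because sparse sampling moves peaks by several fragments. Expect under 10% exact agreement from ChiCMaxima and roughly half from GOTHiC, though that ranking says little about quality. Instead, take every call, find the nearest call for that promoter in the other pig, and plot the distances. Choose your matching tolerance from the plot, typically 20 kb. Agreement rises, but you cannot resolve single enhancers. Findings differ among laboratories, so compare exact and tolerant matching in your own tissue.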